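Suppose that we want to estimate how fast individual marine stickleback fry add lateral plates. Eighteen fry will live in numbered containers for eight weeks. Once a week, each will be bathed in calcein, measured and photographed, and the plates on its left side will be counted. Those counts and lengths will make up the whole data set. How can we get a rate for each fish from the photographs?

Begin with what a count represents. The observed number equals the number of structures present minus any that the stain misses. The change between two sessions therefore equals true addition minus the change in the number missed. Subtraction measures growth as long as detection stays dependable.

That condition can fail for neuromasts when young sticklebacks receive DASPEI repeatedly. The effect has only anecdotal backing and isn't consistent across labs, so anyone restaining neuromasts should check against stage-matched siblings on their first exposure.

Here, the only structures counted are plates and the only dye is calcein. Weekly calcein shows successive plates in the same fry over about two months, so the ordinary subtraction holds.

Stain each fish with 0.2% calcein in zebrafish embryo medium for 10 minutes, and match the earlier plates to the previous photograph. If P1 and P2 are its counts at weeks t1 and t2, its rate is (P2 − P1)/(t2 − t1) plates per week. Keep the same eighteen fry throughout and calculate each rate directly.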